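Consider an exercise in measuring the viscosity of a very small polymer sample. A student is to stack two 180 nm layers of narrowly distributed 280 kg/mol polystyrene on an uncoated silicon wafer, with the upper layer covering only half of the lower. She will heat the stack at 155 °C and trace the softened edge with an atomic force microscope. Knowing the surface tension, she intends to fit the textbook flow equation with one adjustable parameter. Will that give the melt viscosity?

A levelling profile records how readily a film carries material sideways, and on its own it cannot reliably show whether easy flow comes from low viscosity or from sliding at the base. One must therefore know what the film rests on.

On a smooth amorphous fluoropolymer, long polystyrene chains slide with a slip length of roughly 350 nm. Theory predicts that ignoring this in a film as thin as the student's would make the viscosity come out severalfold too low. Such work calls for a matching film on silicon, heated alongside, to fix the flow rate before the slip length is fitted.

The student's film is already on uncoated silicon, where polystyrene does not slip. Neither its long chains nor its small thickness calls for a correction. She should fit ∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³] to the height profile h(x,t), holding the measured thicknesses fixed and adjusting only v, the ratio of surface tension to viscosity. Dividing the surface tension by v then gives the viscosity, and she can report it as planned.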